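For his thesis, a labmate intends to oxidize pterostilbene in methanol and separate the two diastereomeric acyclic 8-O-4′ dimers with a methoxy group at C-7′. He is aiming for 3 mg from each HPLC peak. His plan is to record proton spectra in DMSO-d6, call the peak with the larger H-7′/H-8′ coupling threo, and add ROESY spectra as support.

I would change the evidence behind those names. Both peaks will give a coupling of about 6–7 Hz in DMSO-d6. Threo methyl ethers do run around half a hertz higher, but that is too slim a margin to name a compound on, and the ROESY correlations can be alike as well.

He needs a carbon spectrum of each peak in DMSO-d6, with matching concentration, temperature and referencing, because an offset between spectra can rival the real difference. HSQC and HMBC will locate C-7′, which lies downfield of C-8′ in methyl ethers. The isomers should be about 1 ppm apart at C-8′, the better marker, and half that at C-7′. The one further downfield at both is threo, going by the literature.

I have a suspicion that these ethers, with no 7′-hydroxyl to form an internal hydrogen bond, might keep similar couplings in other solvents too. I would still give acetone-d6 a try and see whether his threo candidate has the wider H-8′ doublet. He should name the peaks from the carbons and, failing that support, write “tentative” until he has a standard or crystal structure.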